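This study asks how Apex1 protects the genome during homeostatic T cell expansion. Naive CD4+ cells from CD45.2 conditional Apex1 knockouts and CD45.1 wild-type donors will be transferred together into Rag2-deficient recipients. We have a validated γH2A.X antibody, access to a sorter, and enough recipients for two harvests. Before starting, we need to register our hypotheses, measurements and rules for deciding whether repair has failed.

Our primary hypothesis is that γH2A.X will be lower in knockout cells, despite more lesions and more apoptosis. Equating brightness with damage would mislead us, because normal proliferating T cells already signal strongly from replication and repair. Apex1 cuts the backbone at abasic sites, so its absence plausibly removes a source of that signal. It also leaves fewer vigorously cycling cells.

1. We will establish the staining range with naive wild-type cells and cells activated for two days, expecting activation to raise intensity severalfold.
2. We will label both donors with a division dye, transfer them 1:1, and harvest lymph nodes on days five and eight.
3. The primary endpoint will be knockout median γH2A.X intensity divided by wild-type median intensity in the same host. We expect values below one, with fewer knockout divisions.
4. We will recalculate this ratio within matched division and DNA-content gates. A gap that closes points to reduced cycling, while one that remains makes reduced repair signaling more plausible.
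5. On day five, we will sort by genotype and division number and quantify abasic sites with an aldehyde-reactive probe. The knockout excess should be greatest beyond two divisions.
6. We will stain day-five aliquots for cleaved caspase-3 and annexin V. Dim γH2A.X together with abundant lesions and increased apoptosis will be scored as failed repair.
7. We will test causality by re-expression. Full-length and redox-dead Apex1 should restore division and clear lesions, whereas endonuclease-dead Apex1 should do neither.

The supporting evidence is limited and other laboratories report mixed results, so our first cohort will check the direction. The roles of lost incision, reduced cycling and selective death remain unseparated. Applying the prediction to spleen is an extrapolation, and we will not assume it for other cell types, drug-induced damage or later repair defects.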